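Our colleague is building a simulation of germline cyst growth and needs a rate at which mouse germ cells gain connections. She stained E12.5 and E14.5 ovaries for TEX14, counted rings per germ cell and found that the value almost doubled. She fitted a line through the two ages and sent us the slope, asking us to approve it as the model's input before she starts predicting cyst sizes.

The line is anchored at E12.5, when only about half of bridges have acquired TEX14. By E14.5 roughly nine in ten have, so maturation alone could produce her slope. She should co-stain RacGAP, hide TEX14, and count RacGAP bridges joining germ cells (B) and germ cells (N) in the same volume. She can then refit using 2B/N for connections per cell, scoring TEX14 afterward as maturity. Requiring both markers would preserve the error. Predicted cyst sizes need checking by sparse lineage labeling, because cysts also fragment.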